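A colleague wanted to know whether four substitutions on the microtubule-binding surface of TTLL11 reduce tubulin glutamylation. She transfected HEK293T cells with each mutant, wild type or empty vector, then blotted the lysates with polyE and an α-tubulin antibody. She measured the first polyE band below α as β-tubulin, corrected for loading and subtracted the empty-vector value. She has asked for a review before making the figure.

The band assignment needs redoing. In these cells, TTLL11 also glutamylates an unidentified substrate running between α and β. That signal survives binding mutations, so her box could make defective mutants look active. Empty-vector subtraction cannot remove something TTLL11 produces. She should locate β with its own antibody on the same membrane, measure polyE there and report the middle band separately, rerunning the gel if they overlap. Evidence for this band is qualitative, so she should check that binding-defective I594W retains it while losing β signal.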